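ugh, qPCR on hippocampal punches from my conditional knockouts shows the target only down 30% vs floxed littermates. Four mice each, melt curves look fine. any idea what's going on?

My best bet is dilution by cells that don't express Cre. A punch includes glia, vessels and untargeted neurons, so a 30% drop can be compatible with complete deletion in the intended cells. The other main candidates, in order, are these:

- Your primers may detect the leftover transcript. Message lacking the floxed exon can be stable and still give a clean melt curve. Put at least one primer inside the deleted exon, span an intron, and include a no-RT control.
- Recombination may be incomplete. Camk2a-Cre lines, for example, often start around the third postnatal week and can favor CA1, so try mice at 8 to 12 weeks and tighter punches. For CreER, review the tamoxifen dosing and wait two to four weeks afterward.
- The estimate may be noisy. Thirty percent is only half a cycle, so with four mice each, plot individual values, use two stable reference genes and reconfirm genotypes.

Check the primer positions today, and rerun your existing cDNA if they miss the floxed exon. PCR for the deleted allele in hippocampal DNA will show whether recombination happened at all.

The deciding test is immunostaining or exon-specific in situ hybridization (BaseScope for short exons) with a marker for the targeted cells. If those cells are negative, your knockout works. If many remain positive, consider another driver or AAV-Cre.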